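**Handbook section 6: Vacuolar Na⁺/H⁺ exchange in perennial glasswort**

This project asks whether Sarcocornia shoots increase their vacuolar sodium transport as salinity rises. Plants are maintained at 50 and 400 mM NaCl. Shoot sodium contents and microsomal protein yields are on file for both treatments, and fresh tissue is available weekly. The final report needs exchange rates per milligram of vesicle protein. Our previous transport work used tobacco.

Locate the tonoplast before measuring any rates. The customary harvest above 22% (w/w) sucrose assumes light vesicles, but shoot tonoplast of the related Salicornia bigelovii bands at roughly 26–31% (1.11–1.13 g/mL). If ours is similar, rates from the upper band would describe only a minority of the membrane. That range is estimated from fraction positions in one species, without pumping tests, so our own measurements govern.

1. **Match the homogenization buffer to sap osmolality with sucrose.** This limits osmotic shock. Hold EDTA and magnesium constant, because retained ribosomes make endoplasmic reticulum denser.
2. **Run each treatment's microsomes on a continuous 20–45% sucrose gradient.** Use 100,000 × g for about 14 hours at 4°C, so that membranes settle at their own densities.
3. **Read twelve equal fractions by refractometry.** Tube position gives only an estimate. At 20°C, density in g/mL is approximately 0.998 + 0.0038w + 0.000017w², where w is weight percent sucrose.
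4. **Blot every fraction.** V-ATPase identifies tonoplast, P-type H⁺-ATPase identifies plasma membrane, and PsbA identifies thylakoids. Include endoplasmic reticulum and mitochondrial markers, since deeper cuts risk contaminating protein that lowers rates per milligram.
5. **Calculate each fraction's share of total V-ATPase.** Multiply signal per microliter by fraction volume, then divide by the sum across fractions. Enrichment alone can conceal poor recovery.
6. **Pool the peak, or bracket it with two sucrose steps.** Tonoplast passes through the slightly lighter layer and stops on the slightly denser one, so harvest that interface. This choice determines which membranes the final rates represent.
7. **Leave out carbonate and urea washes.** They open vesicles and inactivate pumps.
8. **Verify bafilomycin-sensitive fluorescence quenching that ammonium reverses.** Exchange assays need vesicles that hold a proton gradient. Then measure sodium-dependent fluorescence recovery in fresh aliquots and compare treatments.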